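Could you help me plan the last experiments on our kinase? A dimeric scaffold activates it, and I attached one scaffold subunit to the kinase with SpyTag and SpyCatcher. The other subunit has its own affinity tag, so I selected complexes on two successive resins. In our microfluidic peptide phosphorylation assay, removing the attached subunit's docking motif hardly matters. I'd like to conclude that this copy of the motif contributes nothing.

First establish that this mutant survives the assay. SpyCatcher secures only one subunit. Losing a kinase contact can release the other, whose wild-type homodimers might then activate the kinase and conceal the defect.

1. Prepare wild type, both single deletions and the double deletion.
2. Incubate each under your reaction conditions, then measure masses by size exclusion with multiangle light scattering at that temperature.
3. Interpret only constructs remaining a single, correctly sized species.

If your mutant sheds scaffold or forms larger assemblies, its normal phosphorylation rate cannot show that the motif is expendable.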